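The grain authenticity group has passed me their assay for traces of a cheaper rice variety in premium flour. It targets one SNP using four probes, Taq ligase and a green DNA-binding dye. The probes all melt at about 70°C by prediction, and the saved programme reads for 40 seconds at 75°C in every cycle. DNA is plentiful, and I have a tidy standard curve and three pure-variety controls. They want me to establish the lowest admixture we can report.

I could simply validate the saved programme, but I might be locking in avoidable background. This is ligase chain reaction, and the enzyme is still active throughout those 40 seconds. Although 75°C exceeds the probes' Tms, they probably bind the wrong allele or each other just long enough to be joined. Every such mistake becomes template. An extra ten seconds can make the limits around three times worse without spoiling that tidy curve.

My first task is therefore to find how briefly this cycler can read reliably. I'll try 15, 20 and 30 seconds alongside the current 40, holding ligation at about 6 seconds at 54°C.

Four long probes also favour false joining. I'll reorder one on each strand at a Tm of 65–67°C, keep its partner at 69–70°C, and make sure the product melts at least 10°C above them.

For comparable input, I'll take every flour extract to PCR plateau, clean up with exonuclease I and phosphatase, inactivate those by heating, and dilute 100- to 400-fold. I'll set up the ligations on ice.

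Next I need a melt curve to show how hot I can read without opening the product. I'll test single degrees around that point, since reading slightly too cool can increase scatter and damage quantification.

Three controls won't estimate scatter well. Each condition gets about 25 pure-variety samples, giving a mean Ct m and standard deviation s, plus standards fitted as Ct = a + b × log10(frequency). Detection is 10^((m − 3s − a)/b), and quantification is 10^((m − 10s − a)/b). I'll adopt the condition with the lowest values.

Finally, I'll measure known genomic blends and regress estimated on true log frequency, looking for a slope near one and an intercept near zero. Any later timing edit means remeasuring both limits.

The read-time effect rests on little evidence and its mechanism is unproven, so I won't promise a particular gain before seeing our own plates.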